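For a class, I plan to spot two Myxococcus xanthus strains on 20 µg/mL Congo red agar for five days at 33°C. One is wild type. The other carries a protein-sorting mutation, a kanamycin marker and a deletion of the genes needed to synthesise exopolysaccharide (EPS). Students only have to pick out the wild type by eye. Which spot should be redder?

Your cells will be growing in the reagent that reveals them, and anything added for observation may also act on the subject. In zebrafish embryos, an anaesthetic used to hold them still can erase a heat-induced reporter signal, probably by stopping muscle activity.

Congo red at your dose can inhibit envelope mutants, leaving a thin, pale spot even when EPS is normal. That misleads when someone uses the pallor to decide whether a strain makes EPS. Your second strain lacks the synthesis genes, however, so it will stain poorly however well it grows. The dye may well inhibit it, but that would only make it look less like the wild type.

Expect the wild type to be redder. Pour the plates as planned, spot equal amounts, and let the students score them on day five.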